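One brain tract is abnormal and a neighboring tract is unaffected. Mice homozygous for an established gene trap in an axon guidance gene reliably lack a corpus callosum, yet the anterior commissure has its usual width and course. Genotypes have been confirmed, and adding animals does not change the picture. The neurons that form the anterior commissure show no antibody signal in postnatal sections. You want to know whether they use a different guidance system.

Possible cause: The allele may still make some protein. Splicing can skip a trap cassette and join the intact coding exons, providing enough function for one tract while the other fails completely. More animals will only reproduce the same pattern.

Remedy: The decisive check is to examine the spared tract after a verified germline deletion.

1. Obtain a floxed allele that breaks the coding sequence near its start, and mate male carriers to Sox2-Cre females.

2. Genotype for the deletion. Backcross for roughly five generations to lose Cre and standardize the strain.

3. Intercross carriers. Plan on 40 pups for about a 90% chance of obtaining six nulls and six wild types, provided survival is normal.

4. Demonstrate loss of the protein by immunoblot, using a validated antibody.

5. Measure both tracts in deletion, trap and wild-type brains matched for age and background. Do not pool heterozygotes with controls, because one missing copy can matter.

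6. Look for normally spliced RNA and full-length protein in trap homozygotes. Without these assays, leakiness remains an inference.

7. Reopen the expression question. Use a tagged allele or single-cell sequencing at stages spanning embryonic midline crossing, and image axons as well as cell bodies. Postnatal sections can miss transient or localized protein.

Interpretation: If the anterior commissure fails in the deletion, both tracts need the gene. If it stays normal, a different or redundant guidance system is worth pursuing. Some traps match a deletion on every readout, and those can stay in use. Until you know, record the commissure as having no detectable defect with this allele.

Follow-up: A null cannot reveal which cells supply the protein. Remove the gene from candidate populations individually and in combination in floxed-over-deletion mice, and compare them with both deletion heterozygotes and nulls.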